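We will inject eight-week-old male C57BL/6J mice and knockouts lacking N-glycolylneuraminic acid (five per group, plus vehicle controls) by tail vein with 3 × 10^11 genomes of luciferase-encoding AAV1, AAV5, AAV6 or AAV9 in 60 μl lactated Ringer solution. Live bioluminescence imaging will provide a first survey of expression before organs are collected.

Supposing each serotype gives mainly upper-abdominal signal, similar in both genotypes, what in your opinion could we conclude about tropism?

An upper-abdominal signal after intravenous AAV most plausibly comes from the liver, which is large, has fenestrated vessels and takes up all four serotypes. The harder question is what the apparent lack of signal elsewhere means.

My main concern is that the liver will hide its neighbours. Light scatters over millimetres in tissue, and the heart and lung bases sit just across the diaphragm. Those organs are smaller and lie behind the chest wall, while blood and the pigmented coat absorb much of their output. If a thoracic organ delivers only a few percent of the liver's detected light, it can disappear into the halo, particularly with exposure and colour scale set by the liver. Differences of tenfold to a hundredfold or more are quite plausible here. At roughly 10^13 genomes per kilogram, I would expect real cardiac transduction from AAV9, given a broadly active promoter, and there could be appreciable heart or lung expression from the others. Four similar images could therefore conceal quite different distributions.

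The same limitation affects your genotype comparison. AAV1, AAV5 and AAV6 use sialic acids for attachment, whereas AAV9 uses terminal galactose. Replacing N-glycolylneuraminic acid with the N-acetyl form could alter uptake in one tissue without changing the liver much. Even a severalfold change in an organ contributing one percent of the light would barely move the total.

You could conclude that the dominant detectable expression is probably hepatic for each serotype, with no gross genotype effect on that signal. You could not conclude that the vectors are liver-restricted, share a tropism or are unaffected by genotype elsewhere. Image the excised organs promptly with luciferin, keeping the liver out of the field, then measure luciferase per milligram of protein and vector genomes per cell in liver, heart, lung, spleen and muscle. I expect those measurements to reveal extrahepatic transduction that the live images missed.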